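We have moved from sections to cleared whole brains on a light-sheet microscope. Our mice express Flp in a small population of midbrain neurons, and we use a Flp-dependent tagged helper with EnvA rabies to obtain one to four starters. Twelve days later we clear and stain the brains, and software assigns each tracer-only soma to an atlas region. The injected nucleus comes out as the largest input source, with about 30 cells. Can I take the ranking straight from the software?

You can keep the order of the distant regions, but the injected nucleus has to earn its place. A recombinase-dependent helper can leak enough TVA to admit tracer without making detectable tag, even with a split ATG and sound pseudotyping. Your software will correctly detect those somata and wrongly list them as inputs. They cluster at the injection and can rival the yield of a single starter.

How much your Flp construct leaks cannot be inferred from Cre helpers, so measure it. Give several Flp-negative mice the same lots, doses and coordinates, wait twelve days, and use identical clearing, imaging and detection settings. Make sure that distant atlas regions come back empty.

Deduct the average control count from the injected nucleus alone, and rank again. Next, deduct the largest control count from that nucleus in every brain. If it stays first, your claim has support, although a handful of controls sets no absolute limit. If nothing remains, keep the brain and label that entry indistinguishable from background. Show both rankings with the control counts.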